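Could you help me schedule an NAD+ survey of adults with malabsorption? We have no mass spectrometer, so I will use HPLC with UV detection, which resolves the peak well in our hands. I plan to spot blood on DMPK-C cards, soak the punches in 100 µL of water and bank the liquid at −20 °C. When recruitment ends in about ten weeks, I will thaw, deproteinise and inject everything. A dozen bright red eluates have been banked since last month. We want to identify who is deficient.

Move the protein precipitation ahead of the freezer. The red colour shows that blood proteins have left the paper, and these may include working enzymes. Although NAD+ is lost while on a card, it can roughly double, or more, in water at −20 °C, probably by conversion of related metabolites. Because that happens in the tube, a UV detector will see it too, and a deficient patient could look healthy.

1. Set aside the dozen banked eluates. Deproteinising now will not remove NAD+ that has already formed, and there is no dependable correction factor. Recall those patients, unless you have leftover spots kept under validated conditions.
2. For every new sample, mix 200 µL of acetonitrile into the 100 µL eluate straight away, and only then freeze it. Alternatively, process and inject it immediately.
3. Switch to guanidinium-coated cards such as DMPK-B if you can, as these also prevent the increase. Keep them in the fridge and extract soon, since they still lose NAD+ slowly.
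4. Confirm that the coating and solvent suit your chromatography. You may need to dilute or evaporate the acetonitrile just before injection. UV cannot distinguish isotope-labelled NAD+ from the analyte, so assess recovery with spiked samples.
5. Run one stability check for cards and another for extracts, covering your real waiting times. Use several donors, including people with low levels. Divide each stored result by its initial result and multiply by 100. Reject conditions giving less than 85% or more than 115%.
6. Before classifying anyone, compare your final procedure with liquid blood from the same draw, extracted immediately, particularly around your deficiency limit.

Do not skip the last two steps. The effect has had little independent testing, and its speed, its size in patients and its behaviour at −80 °C are unsettled, so a colder freezer is no proven substitute.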